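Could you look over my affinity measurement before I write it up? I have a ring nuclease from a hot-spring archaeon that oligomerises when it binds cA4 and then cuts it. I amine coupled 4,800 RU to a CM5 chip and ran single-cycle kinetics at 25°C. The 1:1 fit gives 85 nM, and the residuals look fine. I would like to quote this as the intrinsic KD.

Binding may be much tighter than that. At your loading, neighbours can form active enzyme, and the fit reads product release as dissociation, inflating KD by roughly 1 + f × kcat/koff, where f is the fraction of bound cA4 in active oligomers. Don't count on stacking to compensate.

Prepare six surfaces using twofold protein dilutions from 1 µM. On each, measure cA4 and an analogue that resists cleavage by HPLC. Quote the value at which the cA4 KD stops falling, provided the analogue matches it across densities. If signal disappears first, report an upper bound.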